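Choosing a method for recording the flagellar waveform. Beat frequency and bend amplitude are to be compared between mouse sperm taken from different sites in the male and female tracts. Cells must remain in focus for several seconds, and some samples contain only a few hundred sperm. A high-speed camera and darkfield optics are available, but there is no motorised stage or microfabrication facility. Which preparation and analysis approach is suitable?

Tether the sperm by their heads to a coverslip, which keeps them in view without a moving stage. Heads stick to clean glass in BSA-free medium, so let them attach before gently restoring BSA. Use a chamber about 100 µm deep, made with tape spacers, and load scarce samples in a few microlitres without centrifuging.

Record three to five seconds in darkfield at 20x, 37°C and 250 frames per second, choosing cells with completely free tails. Trace them in SpermQ, taking frequency from the Fourier spectrum and amplitude from curvature at fixed distances along the flagellum. Treat animals as replicates.

Tethering alters the beat, so keep medium and timing identical across sites. If attachment is poor or differs between sites, film free swimmers in 20 µm chambers at 10x instead. In that case, try agarose-coated glass for all sites and check that fresh uterine sperm swim freely on it, since ejaculated mouse sperm tend to stick even with BSA.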